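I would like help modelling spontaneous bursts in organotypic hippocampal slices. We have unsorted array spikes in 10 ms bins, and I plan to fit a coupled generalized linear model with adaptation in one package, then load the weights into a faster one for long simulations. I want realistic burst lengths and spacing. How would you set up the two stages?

Give both stages a saturating nonlinearity and negative-binomial counts, whose variance at mean λ is λ + λ²/r. Choose r before fitting, near the per-electrode count marking the passage from quiet to bursting. Transfer it and the sampler with the weights, and evaluate the model on free runs.

Weights alone do not preserve behaviour in such models of bursting cortical cultures. There, a Poisson simulator turns the fit into one with frequent, drawn-out bursts, and redoing the fit under Poisson makes bursting very scarce.

You may wonder why less noise would mean longer bursts. In the cortical model, the extra variance falls mostly inside bursts and knocks the network out of its active state. How much adaptation or inhibition helps remains open, and you can choose a sampler without resolving that.

The effect is not established for hippocampal slices. If your faster package requires Poisson, first simulate one fit with both samplers over several seeds, detecting bursts identically. If lengths or spacing differ beyond the variation among seeds, stay with software that draws negative-binomial counts.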